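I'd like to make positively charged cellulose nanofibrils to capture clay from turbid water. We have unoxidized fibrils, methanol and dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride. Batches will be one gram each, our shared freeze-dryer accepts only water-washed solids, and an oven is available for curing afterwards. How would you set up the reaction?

Your equipment forces you to wash the product before heat can secure its coating. Recipes that postpone bonding until a final bake are vulnerable in that order, since whatever is still waiting to react can be rinsed out.

The textbook silane bath at pH 4 is one such recipe. It leaves barely any of your silane on washed fibrils, probably because the silanols condense too slowly. Your product would most likely stay negative, like the clay, and the whole idea might seem unworkable.

Use pH 8, which gives a charge that survives the wash. Stir 83 mL of 42 wt% methanolic silane in 333 mL water at that pH for two hours. Add 33 g of 3 wt% fibrils premixed with 133 mL methanol, readjust the pH, and stir unheated for 24 hours. Wash, freeze-dry and try an hour's cure at 110 °C. Confirm a positive zeta potential after ethanol washing, and check redispersion, as some aggregates will form.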